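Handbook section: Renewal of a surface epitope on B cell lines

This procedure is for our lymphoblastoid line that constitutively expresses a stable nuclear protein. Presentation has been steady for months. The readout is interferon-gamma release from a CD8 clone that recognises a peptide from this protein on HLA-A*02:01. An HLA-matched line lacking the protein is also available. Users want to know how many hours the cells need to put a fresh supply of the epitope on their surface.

Use the ordinary brief acid wash and follow recovery. A short wash falls short when the epitope is on class II, which is considered resistant to it and calls for about 20 minutes at pH 3.1 on ice. This clone reads HLA-A*02:01, a class I molecule, so the longer exposure is unnecessary.

1. Wash the cells in PBS, because leftover medium would raise the pH of the acid. Set half aside untreated to define full recognition.
2. Resuspend the rest gently in cold 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for one to three minutes. Class I complexes come apart quickly at this pH.
3. Add excess complete medium and wash several times to end the exposure.
4. Take one aliquot immediately to establish the starting level. Reculture the remainder beside the untreated cells, and sample both at 2, 4, 8 and 24 hours. Continue if recognition is still rising.
5. Fix each sample as it is taken in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Living targets would keep recovering during the assay and blur the timing.
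6. Combine 100,000 targets with 2,000 T cells per well and measure interferon-gamma after 18 hours. Include a peptide titration, since a saturated clone makes partial recovery look complete.
7. Calculate (treated − background)/(untreated − background) at each time, using the antigen-negative line as background. The first value should be near zero. If it is not, adjust the exposure before reading anything into the curve.
8. Check viability after the wash and after reculture, and confirm that treated cells pulsed with peptide stimulate the clone. These checks distinguish slow renewal from damage.

Report the time at which recognition reaches half the untreated level.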